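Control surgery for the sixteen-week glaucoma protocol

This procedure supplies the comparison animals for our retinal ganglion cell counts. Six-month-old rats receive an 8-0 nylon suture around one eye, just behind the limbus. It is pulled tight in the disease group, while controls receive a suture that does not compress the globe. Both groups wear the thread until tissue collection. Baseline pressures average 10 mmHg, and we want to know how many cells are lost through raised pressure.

The control thread stays in for months, and even a flat loop can double pressure within three to five weeks, including in fully grown eyes.

1. Leave visible gaps between thread and conjunctiva, because forceps also slip under loops that are too snug.
2. Look again after the last throw and redo flat loops, since normal postoperative pressure cannot clear them.
3. Measure awake pressures weekly at one fixed hour, because some loose loops also fail.
4. Apply a preset rule, such as at least 80% of readings below 20 mmHg, and report exclusions. Hypertensive controls understate the damage.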